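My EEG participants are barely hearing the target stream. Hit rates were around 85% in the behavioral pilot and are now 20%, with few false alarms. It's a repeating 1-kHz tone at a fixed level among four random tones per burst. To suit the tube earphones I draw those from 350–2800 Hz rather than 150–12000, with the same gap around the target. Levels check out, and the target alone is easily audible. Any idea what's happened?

Most likely it's the narrower masker range, which has shrunk from about 6.3 octaves to 3. Assuming log spacing, that adds only a few decibels of energy near the target, but thresholds can rise by roughly 20 dB despite the unchanged gap. Near neighbors probably stop the stream from standing out, which fits few false alarms and an audible target in quiet.

I'd try these in order:

1. Confirm it by measuring a few listeners' thresholds on both ranges, interleaved, through your pilot headphones, about 40 trials each. If only the narrow range is hard, it's the stimulus.
2. Restore the original tones per octave of usable range, which probably means two per burst, or one if the gap is wide. Keep the level per tone unchanged. Alternatively, draw from the old range and omit tones outside 350 to 2800 Hz, preserving the local statistics exactly. Check either version, since bandwidth itself may matter as well as density.
3. If you need four tones, widen the gap or raise the target. Plan on about 20 dB more, then find each person's level in 3 dB steps, since those who found the pilot easiest may shift most. Widening also crowds the remaining tones, and raising the level changes the evoked response.
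4. If both ranges are easy on headphones, check the tubes for resonances boosting masker tones, then compare practice and instructions with the pilot.

Repilot through the tubes with EEG timing before capping anyone else. If you're comparing detected and missed targets, aim for 50 to 60% hits.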